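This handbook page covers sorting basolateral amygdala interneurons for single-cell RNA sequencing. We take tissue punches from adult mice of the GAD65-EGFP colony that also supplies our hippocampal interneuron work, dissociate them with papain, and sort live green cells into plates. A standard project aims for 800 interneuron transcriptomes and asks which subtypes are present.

1. Before booking the sorter, stain amygdala sections from several mice for CaMKII alongside interneuron markers. Roughly a third of this line's green cells here seem to be principal neurons, which an interneuron-only panel would leave looking like unclassified interneurons.

2. Calculate p as CaMKII-positive green cells over green cells scored. Confirm with Slc17a7 and Gad1 probes if possible, because the evidence for one third is slim.

3. Sort at least 800/(1 − p) cells, or 1,200 while p is unknown, to cover the excitatory share. Add your usual allowance for failed wells.

4. Classify every transcriptome before subtyping, since EGFP cannot establish identity. Slc17a7 marks glutamatergic cells, whereas Gad1, Gad2 and Slc32a1 mark interneurons.

5. Report the glutamatergic cluster as a labeled population. Those cells are themselves fluorescent, so cleaner sorting will not remove them.

6. Compare its share with p. Dissociation and gating shift proportions, but its near absence suggests selective sampling or wrong assignments.

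7. Keep ambiguous cells separate, then repeat the analysis with them to see whether they affect your conclusions.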